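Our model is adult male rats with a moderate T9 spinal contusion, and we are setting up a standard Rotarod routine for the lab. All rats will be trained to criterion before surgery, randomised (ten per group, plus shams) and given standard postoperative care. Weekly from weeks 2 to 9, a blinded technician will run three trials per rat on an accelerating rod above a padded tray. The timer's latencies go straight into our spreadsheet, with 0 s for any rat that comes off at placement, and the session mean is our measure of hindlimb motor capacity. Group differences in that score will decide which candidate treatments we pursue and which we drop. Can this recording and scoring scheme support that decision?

I need a longer latency to mean better hindlimbs, so I should check what else could lengthen or shorten it. Randomisation and blinding deal with allocation and handler bias, and pretraining removes most initial learning. Three short trials a week are little exercise, and every group gets the same schedule.

What about the range? Assuming a 7 cm rod going from 4 to 40 rpm over five minutes, the surface starts at only 1.5 cm/s, and the first revolution takes over ten seconds. After a moderate contusion, many rats will have marginal weight support at week 2, so I expect early scores near zero. Later weeks may escape that floor, but the useful differences could still be just tens of seconds.

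What could supply that much time? A T9 lesion spares the forelimbs, so a rat may haul itself along with its hindquarters trailing, or cling and ride round. The timer keeps running either way. One or two passive turns could match an entire treatment effect, and lighter rats should manage this more easily.

The error also runs the other way. Over 24 trials, a rat can learn that stepping off means a soft landing and an end to the task. Presurgical training cannot rule out a habit acquired later, and the better-recovered rats may be best able to leave deliberately. A zero at placement could therefore mean inability, refusal or a poor placement. Trials of 60, 60 and 0 seconds average 40, so one refusal removes a third of the score. Yet discarding all zeros would flatter the rats that truly cannot stand.

Would ten rats per group average this out? Only if it were unrelated to treatment, and a candidate could plausibly alter weight, pain, anxiety or the ability to jump. Shams cannot calibrate those effects in injured animals, and the spreadsheet keeps nothing that would let me separate them afterwards.

So I would not choose treatments on this scheme as written. I would keep the routine but video each trial and code it blind, ending latency when hindlimb stepping stops, repeating jumps and misplacements under a fixed rule, and reserving zero for real inability. I would then base the decision on blinded open-field BBB hindlimb scoring, with Rotarod as supporting evidence.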